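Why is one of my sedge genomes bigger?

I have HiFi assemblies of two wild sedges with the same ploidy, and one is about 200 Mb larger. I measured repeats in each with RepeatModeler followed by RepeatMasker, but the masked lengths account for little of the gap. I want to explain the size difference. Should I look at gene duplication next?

Check satellite arrays first. Those tools favor interspersed elements and short motifs, so they can leave most tandem DNA looking nonrepetitive.

For each sedge, hardmask interspersed repeats in a spare copy and scan it with Tandem Repeats Finder, starting from `2 7 7 80 10 50 500 -d -h -l 10`. Merge the resulting intervals with RepeatMasker's, then compare the combined lengths between species. Arrays might explain much of your gap or none of it. Softmask both originals with their combined intervals before predicting and counting genes.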